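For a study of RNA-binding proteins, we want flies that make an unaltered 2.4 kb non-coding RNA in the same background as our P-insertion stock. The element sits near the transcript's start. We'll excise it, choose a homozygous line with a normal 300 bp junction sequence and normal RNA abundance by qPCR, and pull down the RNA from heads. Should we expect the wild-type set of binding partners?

Your experiment depends on the full length of a molecule, while your sequence check covers only the place where its gene was broken and resealed. Wherever verification is narrower than the region that may have changed, altered material can be accepted as original.

Here roughly 2 kb of the RNA would go unread, and qPCR would tell you only how much is made. A small change could disturb a fold or binding site without lowering abundance. You may well get the normal partners, but if one were missing, you would wrongly conclude that the native RNA doesn't bind it.

The specific risk is that remnant-free P excisions can contain indels of a few bases 1–2 kb from the insertion, which on the downstream side would fall inside your transcript. They are probably repair errors, and the limited evidence gives no frequency.

Before collecting heads, sequence overlapping genomic products spanning the promoter, the entire RNA gene and at least 2 kb in each direction from the site. Include those that look normal on a gel. Read the parental insertion stock and background strain too, so that existing polymorphisms aren't mistaken for damage. Repeat the PCR to confirm anything new, and use a line with no new changes for the pull-down.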